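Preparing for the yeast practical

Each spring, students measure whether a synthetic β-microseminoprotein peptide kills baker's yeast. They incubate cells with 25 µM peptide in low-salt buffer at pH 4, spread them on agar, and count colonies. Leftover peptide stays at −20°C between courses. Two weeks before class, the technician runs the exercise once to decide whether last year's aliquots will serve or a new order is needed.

1. Premix peptide with EDTA, each at 25 µM final. Stored peptide can seem inactive even in acidic buffer, probably from bound trace calcium, which EDTA removes.
2. Run this alongside EDTA alone, peptide alone, and buffer, in replicate. The EDTA control exposes chelator toxicity.
3. Compute percent killing as 100 × (1 − treated/control colonies), pairing the mixture with EDTA and plain peptide with buffer.
4. Include fresh peptide with EDTA, because your yeast's susceptibility needs confirming.
5. Keep aliquots that kill either way, and add EDTA to the class protocol if they require it.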